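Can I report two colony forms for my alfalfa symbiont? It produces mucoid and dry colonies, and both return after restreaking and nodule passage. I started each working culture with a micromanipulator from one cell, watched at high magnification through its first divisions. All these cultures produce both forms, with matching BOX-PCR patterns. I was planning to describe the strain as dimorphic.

Yes, go ahead. Recurring colony types are misleading when the founding colony could have grown from a clump of two organisms, which can survive both streaking and nodule passage. Your cultures each began with one cell that you watched divide, so there was no attached partner, and detergent dispersal would add nothing. Both forms descend from that cell, as the matching fingerprints also suggest. Describe one dimorphic strain, state how you founded the cultures, and include photographs of both forms with the medium and incubation conditions.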